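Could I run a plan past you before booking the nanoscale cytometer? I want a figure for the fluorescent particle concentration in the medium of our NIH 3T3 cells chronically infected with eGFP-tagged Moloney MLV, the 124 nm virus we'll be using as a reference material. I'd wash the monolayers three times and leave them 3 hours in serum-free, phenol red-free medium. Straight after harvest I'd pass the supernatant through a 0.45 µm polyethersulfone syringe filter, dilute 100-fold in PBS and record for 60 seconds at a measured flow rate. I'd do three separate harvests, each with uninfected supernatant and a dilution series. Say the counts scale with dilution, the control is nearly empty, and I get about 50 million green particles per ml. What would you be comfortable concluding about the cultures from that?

At 100-fold dilution you would have about 500,000 particles per ml, or roughly 5,000 events a minute at 10 µl per minute. That is ample for counting, and the linear dilution series argues against coincidence, while the nearly empty control rules out appreciable background.

The filter could retain some virus, especially without serum. However, polyethersulfone binds little protein and 124 nm particles pass readily through 0.45 µm pores, so I would expect modest losses, mainly of aggregates, that leave the order of magnitude unchanged.

Infected cells can also release vesicles carrying eGFP, which uninfected supernatant cannot control for. That would matter for a strict virion count, but you are asking for fluorescent particles. A tight fluorescence and scatter population clear of the trigger threshold would support most of them being virus, with few dim ones missed.

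I would be comfortable concluding that these cultures release green particles that accumulate to about 5 × 10⁷ per ml in three hours of serum-free incubation, as detected in the filtered medium. The washes make carryover a minor contributor. Report it as a fluorescent particle concentration, with the medium volume and cell number, bearing in mind that infectious titre is a separate measurement. I would book the instrument.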